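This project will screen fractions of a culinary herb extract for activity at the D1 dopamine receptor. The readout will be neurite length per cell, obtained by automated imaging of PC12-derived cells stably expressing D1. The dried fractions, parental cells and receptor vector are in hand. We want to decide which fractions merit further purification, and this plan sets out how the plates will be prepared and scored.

**Rationale.** A comparison with solvent in ordinary medium could miss active fractions. The host stores and releases dopamine, which apparently activates the introduced receptor and produces substantial outgrowth even after selection. We will therefore score only cultures grown under receptor blockade and assayed under dopamine depletion.

**Pilot.** We will choose the wash count and any reserpine pretreatment to give healthy cells, little baseline outgrowth and a strong reference response.

**Plate preparation.**

1. From transduction onward, cells will receive 10 µM haloperidol, which blocks D1 at this concentration. They will grow on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine.
2. Haloperidol will remain present at seeding and be washed away thoroughly the following day, because residue could mask weak hits.
3. Every screening well, including solvent controls, will then contain 10 µM reserpine until imaging. Without this block of vesicular uptake, spontaneous outgrowth would resume.
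4. We will add fractions or matched solvent and image at a fixed time between 48 and 72 hours.

**Primary outcome.** We will calculate the following from neurite length per cell:

Response = (reserpine + fraction) − (reserpine + solvent).

**Acceptance criteria.** Untreated D1 cells must clearly outgrow parental cells, which should have few neurites. Reserpine and SCH-23390, applied separately at 10 µM, should each suppress this excess. Suppression by SCH-23390 alone will prompt a check for incomplete depletion or constitutive activity. SKF81297 at 10 µM must restore outgrowth under reserpine within 48 hours, so that we do not mistake toxicity for a quiet baseline. That outgrowth should be sensitive to 10 µM U0126 and insensitive to 30 µM H89.

**Interpretation.** The conditions rest on single doses in one engineered line, without measurement of dopamine in the medium. We will treat responding fractions as candidates for follow-up and will not rank their potencies.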